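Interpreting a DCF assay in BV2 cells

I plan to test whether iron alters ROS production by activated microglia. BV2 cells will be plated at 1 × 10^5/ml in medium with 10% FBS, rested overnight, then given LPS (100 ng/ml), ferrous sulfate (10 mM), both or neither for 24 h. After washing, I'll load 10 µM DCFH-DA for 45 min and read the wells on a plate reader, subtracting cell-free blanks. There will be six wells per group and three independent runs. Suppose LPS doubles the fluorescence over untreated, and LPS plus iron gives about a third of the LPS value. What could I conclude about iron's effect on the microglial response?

Let's start with what the ferrous sulfate does besides supplying iron. At 10 mM, we are roughly a hundred times above common cell-loading doses and far beyond what the transferrin in 10% serum can bind. In warm, aerated medium, ferrous iron oxidises, precipitates as hydroxides and phosphates, and releases acid. Our cells would spend 24 hours with rusty deposits, depleted phosphate and severe oxidative stress, so extensive injury or death is likely.

Next we wash, which removes dying and loosely attached cells. Then we add DCFH-DA, which needs active esterases and intact membranes to accumulate. The reader sums whatever remains in the well. Losing two thirds of the functioning cells would explain the whole result with no change in ROS per cell, and that loss is entirely plausible at this dose. The survivors could even be making more ROS.

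Deposits that resist washing can also absorb excitation light, while residual iron can promote probe oxidation. Cell-free blanks won't correct for attenuation of the cellular signal or for missing cells.

So we couldn't conclude that iron dampens microglial activation. The likeliest reading is toxicity, perhaps with optical interference, and low fluorescence with iron alone would support that. We should first check whether 10 µM was intended, then titrate fresh iron over roughly 10–300 µM, with and without LPS, counting live cells in matched wells. At doses that preserve viability, we can measure DCF per live cell, ideally by flow cytometry with a dead-cell stain.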